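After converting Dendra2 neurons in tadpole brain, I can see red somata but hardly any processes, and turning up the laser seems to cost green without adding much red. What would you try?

Most likely you are bleaching the protein while converting too little to fill the processes. Losing green without gaining red means more power won't help. Drop the 405 nm power to perhaps a quarter, and give 5 to 10 brief pulses to the soma, a minute or so apart, so unconverted protein can diffuse back in. Stop when red plateaus, then wait 30 to 60 minutes for dendrites to fill, or several hours for long axons.

Detection is the next suspect, because thin processes hold very little protein. Excite at 561 nm, collect roughly 570 to 650 nm, open the pinhole to about 2 Airy units and let the soma saturate. Use a high-NA water objective, and anaesthetise well so you can average frames.

To tell these apart, check the green before converting a fresh cell, keeping 488 nm power low. If processes are clear in green and gradually appear in red, it was filling time. If they are faint even in green, work on expression or imaging, using superficial cells and albino or PTU-treated animals. If your Dendra2 is fused to something that stays in the soma, switch to the free protein.

Should fine branches remain invisible, label sparsely by single-cell electroporation with a bright membrane-targeted reporter, and use Dendra2 just to identify the soma.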